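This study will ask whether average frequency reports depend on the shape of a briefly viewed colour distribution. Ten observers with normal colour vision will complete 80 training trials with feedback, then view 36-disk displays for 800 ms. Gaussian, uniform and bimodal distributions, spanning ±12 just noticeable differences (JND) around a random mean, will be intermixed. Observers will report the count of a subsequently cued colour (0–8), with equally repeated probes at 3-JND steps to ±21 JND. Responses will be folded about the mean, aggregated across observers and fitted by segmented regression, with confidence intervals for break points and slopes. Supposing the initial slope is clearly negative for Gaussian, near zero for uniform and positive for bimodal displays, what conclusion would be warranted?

Following a count from the display to the fitted slope, the first place information gets lost is in perception and memory. Noise blurs neighbouring colours, and observers may retain only some disks. Both would soften the differences between distributions, but neither would give three identical underlying profiles opposite slopes. Because the mean is random, the shapes are intermixed and the probes are equally repeated, a fixed guessing habit or something learned in training can't supply the right profile without information from the current display.

Next, the responses are folded, which discards any left-right asymmetry. Your distributions are symmetric, so this preserves the contrast you want. A small bias in the perceived mean would blur the curves, and a bias large enough to move the peaks substantially would tend to erase the predicted ordering.

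Finally, pooling leaves individual differences behind. Averaging people with different break points can round a corner, and a flat uniform slope could conceal a mixture of rising and falling ones. That would matter for a claim about each observer's curve. However, the same ten people contribute to every condition, so if nobody's reports depended on shape, their average wouldn't either. Your question concerns that average, and it is enough that the intervals reflect variation between observers.

You would be warranted in concluding that average frequency reports depend on the shape of a colour distribution seen for 800 ms, and qualitatively track it: they peak at the mean for Gaussian displays, are level near it for uniform ones, and rise away from it for bimodal ones. Reports therefore carry more than the mean and range. This doesn't establish that everyone holds a full distribution on each trial, since a few remembered disks per trial could also yield those average profiles.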